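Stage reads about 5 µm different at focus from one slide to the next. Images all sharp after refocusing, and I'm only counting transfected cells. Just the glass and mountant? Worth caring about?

Yes, it's almost certainly the glass and mountant, and it won't affect your counts. Slides and coverslips vary in thickness by more than 5 µm, and the depth of mountant and how the slide sits in the holder can each add a little.

Refocus on each slide and keep the exposure and your threshold for calling a cell positive the same. It helps to focus and choose fields in DAPI or transmitted light, so you aren't drawn to the brightly transfected patches.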